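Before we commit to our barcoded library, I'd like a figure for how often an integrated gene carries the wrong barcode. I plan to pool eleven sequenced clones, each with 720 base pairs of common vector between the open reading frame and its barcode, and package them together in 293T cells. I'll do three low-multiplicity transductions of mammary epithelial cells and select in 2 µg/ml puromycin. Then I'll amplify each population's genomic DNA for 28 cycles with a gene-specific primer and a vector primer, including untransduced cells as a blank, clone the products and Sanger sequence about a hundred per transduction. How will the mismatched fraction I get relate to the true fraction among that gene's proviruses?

Those 720 shared bases are where reverse transcriptase can switch between co-packaged genomes, giving the real mismatches you want to count. They could also let an incomplete PCR strand prime on another template, so I wonder whether amplification would add false ones.

That would need a supply of wrong barcodes, though. Your gene-specific primer means only one gene amplifies exponentially. The other ten are copied at most linearly from the vector primer, so they are vastly outnumbered by the late cycles, when product is concentrated enough for chimeras to form readily. Switching then occurs almost entirely between amplicons of the same gene, and exchanging barcodes among those leaves the mismatched proportion essentially unchanged. Early on, all the templates are too dilute for much switching.

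So your fraction should be a good estimate of the true fraction among that gene's proviruses, with sampling as the main uncertainty. If it is around a quarter, the 95% interval would be roughly ±9 percentage points per hundred clones, or ±5 across all three transductions. I'd go ahead as planned.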